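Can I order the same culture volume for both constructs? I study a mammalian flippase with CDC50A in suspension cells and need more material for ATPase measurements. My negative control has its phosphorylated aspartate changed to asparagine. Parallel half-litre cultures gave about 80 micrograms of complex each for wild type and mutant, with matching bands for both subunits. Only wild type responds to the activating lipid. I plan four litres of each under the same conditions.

Growing equal volumes is standard, and it goes wrong when the aspartate substitution suppresses expression of both subunits, as happens with yeast Drs2p–Cdc50p. In that situation, the dephosphorylation mutant is the better control. Your cultures, however, already gave equal amounts of complete complex from equal volumes. The yield ratio is about one, so there is no shortfall to cover and no reason to change constructs. Order four litres of each, purify them identically, and compare their ATPase rates with and without the activating lipid as you have been doing.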